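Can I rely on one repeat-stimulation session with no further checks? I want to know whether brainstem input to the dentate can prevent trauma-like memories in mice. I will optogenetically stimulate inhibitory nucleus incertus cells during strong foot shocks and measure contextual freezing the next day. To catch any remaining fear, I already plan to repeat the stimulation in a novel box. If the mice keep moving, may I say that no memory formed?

Yes, repeating shock-paired stimulation of those cells evokes freezing in a novel context, so your test can catch an association that laser-off recall misses. One negative session cannot show that nothing formed, though. Results are not uniform between labs, and you need to establish how the test behaves in your hands.

The most important addition is the training context. With some manipulations, or at least with rhythmic cortical stimulation, freezing returns only there. Keep the novel box too, because ordinary recall can obscure a rise where the shocks were given.

Start with three groups: opsin mice stimulated during shocks, opsin mice shocked without light, and fluorophore-only mice. Before conditioning, observe all of them for 3 minutes unlit and 3 minutes lit, so that you can recognize any unlearned response.

Roughly a day after conditioning, test both contexts, reversing the order for half of each group. Match the training fibers, wavelength, power and pulse pattern. Leave the laser off for 5 minutes, on for 3 and off for 2.

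Read ordinary recall from the first 3 minutes in the training context. For the light response, use only minutes four and five as baseline, because freezing early in a session can swamp a small effect. For scale, the related hippocampal somatostatin effect is only about 15% freezing in a novel box, and sometimes half that. Use the closing 2 minutes to confirm reversal.

If either context shows a reversible rise only in the opsin mice stimulated during shocks, report a stored fear association, leaving open whether it includes the context. A rise confined to the training context suggests that retrieval needs the stimulated state and the place together. If recall is low and neither context shows a rise, verify the stimulation and the controls' learning, then report that the data fit impaired formation or consolidation.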